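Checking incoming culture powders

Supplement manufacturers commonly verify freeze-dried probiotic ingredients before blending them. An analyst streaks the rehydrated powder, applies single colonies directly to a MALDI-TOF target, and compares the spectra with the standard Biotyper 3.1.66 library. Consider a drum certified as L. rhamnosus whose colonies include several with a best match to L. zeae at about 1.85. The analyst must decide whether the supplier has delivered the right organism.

Test those colonies for L. rhamnosus before rejecting the drum. With this preparation and library, probiotic isolates matching L. zeae at 1.7–2.0 are most likely L. rhamnosus. Its thirteen reference spectra do not ensure that it matches itself, so neither the printed name nor its closest relative, L. casei, is the best first guess. Use L. rhamnosus primers known to exclude both species, and confirm positives with an independent assay before renaming anything. The supporting evidence is narrow and may not extend to updated libraries or fully extracted samples.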